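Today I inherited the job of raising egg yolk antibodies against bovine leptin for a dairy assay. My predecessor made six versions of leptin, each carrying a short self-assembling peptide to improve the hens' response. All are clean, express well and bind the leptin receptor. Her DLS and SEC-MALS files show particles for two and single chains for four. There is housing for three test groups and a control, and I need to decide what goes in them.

Most people would begin by crossing off the four that made no particles. That could cost me the best immunogen, because a fusion can appear monomeric by both methods and still raise far more antibody than plain antigen. I need antibodies, with no requirement for a defined particle, so all six remain candidates.

To help choose, I will flow each fusion and plain leptin over immobilized receptor at 200 nM for two minutes and record fifteen minutes of dissociation, about six times each. I will plot the natural log of the fraction of signal remaining against time. A slope reproducibly shallower than leptin's is a plus, but no difference is no reason for rejection. Longer lymph node retention, followed for at least 72 hours, would be another hint, though I would need mice for that.

I will take one particle and two apparent monomers with different peptide types. Controls get the same leptin unfused, at matched dose and adjuvant. The evidence is slim and comes from mice, so yolk titers against leptin and scaffold must decide.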